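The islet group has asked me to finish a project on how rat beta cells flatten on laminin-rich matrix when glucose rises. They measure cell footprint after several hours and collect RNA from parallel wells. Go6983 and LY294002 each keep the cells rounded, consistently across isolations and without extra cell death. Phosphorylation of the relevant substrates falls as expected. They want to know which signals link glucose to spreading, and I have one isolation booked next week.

Glucose opens L-type calcium channels in beta cells by depolarising them, and both of these drugs reportedly affect those channels. A single interruption of calcium entry could therefore masquerade as a need for PKC and PI3K. It would be reproducible, could leave cells alive, and would sit comfortably beside those blots.

With limited cells, I should examine these two candidates properly before screening others. Before the isolation, I will look up what else each compound hits at the doses used, in case they overlap in other ways.

My first allocation goes to a second chemistry for each kinase: a cell-permeable PKC pseudosubstrate, and wortmannin up to 1 µM. Wortmannin will not last for hours in medium, so it needs topping up. Early and late lysates will tell me whether phospho-Akt and PKC substrate phosphorylation stayed down.

My second allocation goes to nifedipine and, in other wells, diltiazem. I will titrate all drugs in low and high glucose, watching for baseline shape changes and for kinase inhibitors that stop spreading only well above their biochemically effective dose.

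Then I will try stimulation in low glucose. Raised potassium probes the canonical depolarisation route, and PMA probes conventional and novel PKCs. These tell me what is enough to flatten a cell, but they cannot establish what glucose needs. I will analyse the RNA as its own outcome, since gene responses may follow another branch.

I am fixing the interpretation now. Agreement between unrelated inhibitors supports a kinase requirement, and that may well be what I find. Spreading despite confirmed suppression makes the earlier hit probably off-target. Where only one drug gives usable data, I will report drug sensitivity without naming a target.

If both channel blockers prevent flattening, I have a lead, though a weak one at high doses. I would follow it with channel knockdown and calcium imaging under Go6983 and LY294002 before offering it as the explanation.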